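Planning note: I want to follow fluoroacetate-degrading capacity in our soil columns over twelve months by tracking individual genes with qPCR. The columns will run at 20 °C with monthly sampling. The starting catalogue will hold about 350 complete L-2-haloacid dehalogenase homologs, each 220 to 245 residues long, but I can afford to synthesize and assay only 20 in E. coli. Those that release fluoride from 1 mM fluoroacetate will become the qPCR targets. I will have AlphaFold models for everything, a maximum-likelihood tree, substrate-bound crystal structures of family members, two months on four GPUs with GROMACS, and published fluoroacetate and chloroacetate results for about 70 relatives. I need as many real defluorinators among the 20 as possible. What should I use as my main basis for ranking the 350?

The models and GPU allocation invite ranking by docking and molecular dynamics, favoring enzymes that hold fluoroacetate ready for attack. That would work if binding and positioning separated defluorinators from their inactive relatives. Yet fluoroacetate is smaller than chloroacetate and offers the same carboxylate. On entering most of these active sites, it should find a conserved anchor, enough room and a nearby aspartate nucleophile. It could sit there in a convincing pose without reacting, because the difficult step is breaking a very strong carbon to fluorine bond while stabilizing the emerging fluoride. A classical force field does not represent that event, so two months of simulation risks ranking a property that active and inactive enzymes share.

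Quantum treatment of the reaction would address the right step, but at room temperature a tenfold rate difference corresponds to only about 1.4 kcal/mol. Errors from predicted side chains, waters and protonation states can readily exceed that, and careful calculations for 350 proteins are unrealistic on this budget. Static measurements of the halide pocket are cheaper, but depend on similarly fine structural detail.

The 70 characterized relatives report the required outcome directly. Those that turn over chloroacetate but not fluoroacetate are especially useful, since they are functional enzymes lacking the specific ability sought. Those inactive on both may simply have been poorly expressed. Choosing the nearest tree neighbors of known defluorinators would use some of this information, although a few substitutions can change specificity within a clade. Complete sequences of such similar length should align well enough to expose those substitutions, including ones outside the pocket. With only 70 examples, the model must be simple, and it could still mistake ancestry for function.

The main ranking should therefore come from a regularized sequence classifier trained on the published activities, with the structures used to guide the alignment. Before synthesis, it should be tested with whole clades held out, with similarity to known defluorinators given more weight if the residue features add nothing. Confidence is fairly high that this is a better basis than simulation, although the hit rate will depend on how many known positives resemble the soil sequences.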